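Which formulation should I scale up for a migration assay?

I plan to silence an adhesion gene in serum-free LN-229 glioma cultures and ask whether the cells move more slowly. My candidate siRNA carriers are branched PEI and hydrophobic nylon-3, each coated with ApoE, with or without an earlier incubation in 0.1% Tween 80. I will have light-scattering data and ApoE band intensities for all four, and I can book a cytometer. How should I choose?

The polyplexes with more ApoE on the gel will be the ones your cells don't take up. With either polymer, that Tween 80 (polysorbate 80) step leaves uptake at the free-siRNA level, even though PEI particles look almost normal in buffer. Unchanged migration would then tell you nothing about your gene.

Start with nylon-3 and no Tween. Complex it with siRNA for 30 minutes in 10 mM HEPES, pH 7.2, at an amine-to-phosphate ratio of 5. Follow with an hour in 12.5 µg/mL ApoE at room temperature. Dose a 24-well plate at 50 pmol of labelled siRNA per well for 24 hours, serum-free. After a trypan blue quench, compare fluorescence with uncoated polyplexes and free siRNA, then check your transcript against a scrambled control.

PEI gives no clear silencing under these conditions. Bare nylon-3 lowers mRNA by around a third, with a less certain extra benefit from ApoE. Scale up nylon-3 once you have confirmed knockdown, and choose the uncoated version unless ApoE improves it.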